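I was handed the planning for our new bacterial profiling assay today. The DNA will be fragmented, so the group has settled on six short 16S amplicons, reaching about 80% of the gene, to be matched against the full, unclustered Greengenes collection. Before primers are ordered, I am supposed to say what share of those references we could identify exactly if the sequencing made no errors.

Most people would start from coverage and answer "most of them". But I need each entry to differ from every neighbour within the bases we read, and this collection is full of near twins. Extra regions shrink the tied groups enormously while usually leaving some tie. I'll pencil in 40%, versus a fifth for V4.

That figure has only one panel and database behind it, so I'll check. I'll extract our read positions from every distinct reference by in silico PCR, group identical six-region patterns, and report the fraction that amplify and sit alone.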